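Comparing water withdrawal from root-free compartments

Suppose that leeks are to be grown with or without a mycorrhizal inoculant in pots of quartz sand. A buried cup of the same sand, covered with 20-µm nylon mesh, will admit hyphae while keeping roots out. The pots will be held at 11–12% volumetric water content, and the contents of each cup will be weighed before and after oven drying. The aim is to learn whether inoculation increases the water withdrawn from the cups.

The important detail is the quartz sand, which passes water freely across this mesh at about 11–12% water content. Drying loam behaves differently. There the mesh obstructs flow despite close packing, so additional withdrawal with fungi may only replace flow that continuous soil would have supplied. A loam experiment therefore calls for calibration with and without mesh and, if a barrier appears, comparison with both baselines.

The leek pots use sand within the range where the ordinary assumption holds. Compare inoculated and control cups directly, and report the difference without a mesh correction.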